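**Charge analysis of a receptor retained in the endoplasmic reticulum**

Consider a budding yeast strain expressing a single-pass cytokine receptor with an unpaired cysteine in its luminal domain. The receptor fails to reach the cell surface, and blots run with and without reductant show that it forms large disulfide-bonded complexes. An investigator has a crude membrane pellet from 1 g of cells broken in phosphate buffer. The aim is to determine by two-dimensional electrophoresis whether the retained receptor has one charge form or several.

A two-dimensional gel shows only what dissolved in the sample buffer, and the solubility of membrane-anchored aggregates depends on their earlier handling. Cleaning the pellet with Triton X-100 can enlarge them, probably because exposed transmembrane segments stick together. They may then require SDS or guanidine hydrochloride with reductant, making an extractable receptor appear inherently insoluble.

The membranes should therefore be left unwashed or rinsed without detergent. Drain them and add 0.5 mL of complete buffer containing 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is tolerated in this mixture, while DTT is needed to break the disulfide links. Mix for one hour at room temperature, then centrifuge at 16,000 × g for 45 minutes at 20°C. Focus the supernatant with 0.5% ampholytes.

Because the effect is documented for few proteins, recovery should be measured. Boil the residue in 4% SDS with DTT and immunoblot equal proportions of both fractions. Recovery equals S/(S + P), where S and P are the supernatant and pellet signals. Judge any proposed wash against an unwashed aliquot.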